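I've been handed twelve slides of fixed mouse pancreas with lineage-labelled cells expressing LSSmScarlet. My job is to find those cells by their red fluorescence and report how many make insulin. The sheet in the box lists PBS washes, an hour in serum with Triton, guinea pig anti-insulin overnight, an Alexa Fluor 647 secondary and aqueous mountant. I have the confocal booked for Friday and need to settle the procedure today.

Will the red signal last through staining? I'd worry with an HRP protocol, since even a 15-minute block in 0.3% hydrogen peroxide can wipe out LSSmScarlet fluorescence. But this secondary carries its own dye, and nothing on the sheet contains peroxide, so I'll follow it as written. I'll wash, block in serum, leave the primary overnight, wash, add the secondary, wash again and mount, including my usual no-primary control. On Friday I'll mark the red cells, score them in far-red, and divide the insulin-positive number by the total marked.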